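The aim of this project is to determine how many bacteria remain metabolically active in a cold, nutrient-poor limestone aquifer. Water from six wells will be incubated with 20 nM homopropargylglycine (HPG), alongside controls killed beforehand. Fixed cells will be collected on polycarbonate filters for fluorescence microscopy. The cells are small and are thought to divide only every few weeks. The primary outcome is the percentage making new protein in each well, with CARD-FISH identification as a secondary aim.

Because signals will be weak, labelling will precede any embedding and will use picolyl azide. The customary agarose-first order gives about twice the background, and standard azide could halve the count, making a slow aquifer appear dormant.

Bare wedges will spend 30 minutes in 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide, in darkness at room temperature. After three ultrapure water washes and drying, those intended for CARD-FISH will be embedded in 0.1% low-melting agarose, permeabilised and hybridised. Wedges will then be dried face down on slides coated with 3% gelatine and peeled away, reducing background to roughly a third.

We will score at least 800 DAPI-stained cells per replicate at one long, unsaturated exposure. The outcome is the percentage with coincident HPG signal above a threshold that under 2% of killed cells exceed.

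Support for this procedure is limited and marine, and the combination with CARD-FISH is unvalidated. A groundwater pilot will therefore compare cell counts and signal before and after hybridisation and transfer.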